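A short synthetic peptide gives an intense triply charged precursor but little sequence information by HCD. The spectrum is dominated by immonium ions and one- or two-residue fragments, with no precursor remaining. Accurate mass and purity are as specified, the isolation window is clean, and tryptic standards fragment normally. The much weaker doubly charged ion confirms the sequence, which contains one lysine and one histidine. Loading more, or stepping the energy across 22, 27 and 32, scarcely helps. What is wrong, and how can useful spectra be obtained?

The 3+ ion is almost certainly being over-fragmented, even at 22. It carries three protons but has only two basic side chains, and the spare proton probably drives backbone cleavage at very little energy. The first fragments then break again, leaving immonium ions and small pieces. Loading more cannot change that. When charge exceeds the count of Arg, Lys and His, the best energy can be in the mid-teens, even if the 2+ does best in the upper twenties.

Run the 3+ at single normalised energies from 4 to 22 in steps of two, by infusion or as separate PRM entries, since the optimum varies with peptide and instrument. Choose the setting that maximises the fifth strongest fragment of three or more residues, and check that its signal falls on both sides. Several such fragments can be abundant while precursor still survives. Include doubly charged fragments when annotating, since much of the sequence information may be there. Check also that the method specifies charge 3, because normalised energy is scaled by charge, and an entry left at 1 or 2 gets a harsher collision than intended.

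If the precursor goes straight from intact to small pieces with no useful window, try ion trap CID if available, which largely avoids secondary fragmentation. ETD or EThcD also suits a short 3+ ion.

Otherwise, target the 2+ with its own optimised energy and a longer fill time. A weaker precursor with informative fragments often makes the better assay.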